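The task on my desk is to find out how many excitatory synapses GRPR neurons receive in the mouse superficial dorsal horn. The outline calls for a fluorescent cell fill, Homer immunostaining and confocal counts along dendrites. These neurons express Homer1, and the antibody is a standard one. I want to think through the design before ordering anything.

My count is only as good as the marker's visibility on these particular cells, and here Homer is very weak at many synapses. I can't take comfort from the gene being expressed: its mRNA is no lower than in nearby excitatory neurons, yet the staining is still faint. Scarce protein and a hidden epitope are both only candidate explanations. Either way, I would probably undercount.

So I'll order AAV9.flex.PSD95-tagRFP to inject with AAV8.flex.GFP in GRPR-CreERT2 mice. The tag appears in most spines and doesn't rely on detecting Homer. Tamoxifen goes in four to five days after surgery, and I fix two weeks after that.

Some dendrites will express just one construct, so I'll leave those out. I'll pick puncta in spines and shafts blind to the boutons, then look for a glutamatergic partner at each.

There is no head-to-head count against Homer to lean on, and adding PSD95 could disturb what I'm measuring. I'll budget for fill-only animals to compare spine density, and make tagRFP my readout.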